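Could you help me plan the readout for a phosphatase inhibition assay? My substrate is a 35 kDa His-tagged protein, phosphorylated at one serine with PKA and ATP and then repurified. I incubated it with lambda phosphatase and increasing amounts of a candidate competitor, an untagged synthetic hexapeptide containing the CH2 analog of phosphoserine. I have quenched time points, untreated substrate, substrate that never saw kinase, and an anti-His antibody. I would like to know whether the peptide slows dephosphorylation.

Most people would start with a Phos-tag gel run long enough to separate phosphorylated from unphosphorylated substrate, and that is the right choice for you.

Long runs become a concern when the protein being measured has the CH2 analog built into it. That form can travel much more slowly than either natural form and turn diffuse before they resolve. Your analog is confined to a separate little peptide that anti-His will not detect. Your substrate got its phosphate from ATP, so shortening the run would only cost you useful resolution.

1. Run a pilot gel with the untreated phosphorylated substrate, the substrate that never saw kinase, and a mixture of the two. Choose a duration that splits the mixture into two clean bands.

2. Load equal amounts of substrate from your reactions in matched buffer. Put both controls and the reaction without peptide on each gel, and use the duration you just established.

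3. Soak the gel in transfer buffer containing EDTA to remove the bound metal, then rinse it in plain transfer buffer. Transfer and probe with anti-His, keeping the signals within the detector's linear range.

4. Subtract background and calculate the fraction still phosphorylated as shifted / (shifted + unshifted). Use the measured starting fraction as your baseline, because the kinase reaction may have been incomplete.

5. Run matching aliquots on ordinary SDS-PAGE to check that the substrate stayed intact. Degradation could otherwise confuse the band assignments.

6. Plot the phosphorylated fraction against time and estimate the initial rate of loss at each peptide concentration. Divide each rate by the rate without peptide, and repeat with independent reactions.

A reproducible fall in rate as peptide concentration rises would support inhibition.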